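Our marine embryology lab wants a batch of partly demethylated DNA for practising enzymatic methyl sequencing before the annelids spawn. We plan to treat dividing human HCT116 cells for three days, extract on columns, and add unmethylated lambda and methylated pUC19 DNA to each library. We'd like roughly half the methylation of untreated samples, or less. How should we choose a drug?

Faulty conversion is the commonest worry with this assay, but your two spike-ins will reveal it. Picking a drug on its reputation and expecting a large effect can also go wrong, when that reputation was earned in a different organism. Mammalian favourites may poison annelid embryos while barely changing their methylation, which is why those embryos need a screen of several compounds.

That failure requires a move to a new biological system, and your practice DNA involves none. HCT116 is among the human lines in which cytidine analogs are best characterised, and dividing cells incorporate them into DNA and lose much of their methylation.

So use decitabine in the ordinary way, with no compound screen. Give about 0.5–1 µM, replacing it daily because it breaks down in medium, and keep the cells below confluence. Grow a solvent-treated flask alongside, harvest both at 72 hours, and make your libraries.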